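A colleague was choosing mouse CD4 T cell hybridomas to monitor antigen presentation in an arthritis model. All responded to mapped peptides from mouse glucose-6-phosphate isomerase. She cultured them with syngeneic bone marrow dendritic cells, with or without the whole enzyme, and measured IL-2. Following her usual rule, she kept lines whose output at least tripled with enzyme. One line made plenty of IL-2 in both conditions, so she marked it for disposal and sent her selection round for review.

That line should stay for now. Dendritic cells make this enzyme and may present their own supply, so a truly autoreactive hybridoma can fail the tripling rule. She should treat unloaded cells with anti-MHC class II or its isotype, each at 10 µg/mL, and subtract blocked IL-2 from isotype IL-2. A drop beyond replicate variation suggests endogenous presentation, although attributing it to this enzyme requires knockdown. She should also compare loaded and unloaded syngeneic monocytes, whose weaker presentation may leave a response to added enzyme visible.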